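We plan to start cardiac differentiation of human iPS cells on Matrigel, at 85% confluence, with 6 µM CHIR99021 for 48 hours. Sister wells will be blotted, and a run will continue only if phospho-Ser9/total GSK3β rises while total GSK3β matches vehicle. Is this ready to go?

Both criteria assume that a drug leaves its target's abundance alone. If a normaliser misbehaves, its behaviour ends up in your result. In RNA sequencing, for example, scaling by total reads can manufacture correlations among genes that don't track that total. If your normaliser falls, the ratio will be inflated and sound runs will fail the matching rule.

CHIR99021 does lower total GSK3β in SH-SY5Y cells at 10 µM for 24 hours. In your cells that is only a suspicion, so check first. In several pilots at your own dose and time, normalise GSK3β, phospho-Ser9 and β-catenin individually to a total-protein stain, and confirm the response by AXIN2 induction. This should show whether the total drops. Then pass runs on increased β-catenin with comparable loading, allowing lower GSK3β without requiring it.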